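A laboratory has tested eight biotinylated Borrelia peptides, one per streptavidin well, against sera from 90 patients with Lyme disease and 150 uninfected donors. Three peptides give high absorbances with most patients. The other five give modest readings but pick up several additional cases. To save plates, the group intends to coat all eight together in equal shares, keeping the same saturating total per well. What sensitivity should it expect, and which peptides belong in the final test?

Begin with how an absorbance arises. The plate reports antibody that survives washing. IgG has two identical arms, and on a surface covered by one peptide, either arm can hold on while the other releases and rebinds.

Now divide the total coating concentration C among N peptides. Each is present at C/N, and a given neighbor matches with probability about 1/N, here one in eight. More antibodies should therefore hang by one arm and wash away, even when antigen outnumbers them. This explanation is unproven, but mixed signals do typically fall below a serum's best individual signal.

Call that best signal B and the mixed signal M, each corrected for the serum's own no-peptide background. Define retention as r = M/B. A serum remains positive when rB exceeds the mixture's cutoff K, so it is at risk when:

B < K/r

If retention were one half, B would need to exceed twice the cutoff. Strong peptides usually leave that margin and lose only a few points of sensitivity. Moderate ones can lose twenty or more. K may also rise on mixing. The eight-peptide sensitivity therefore cannot be read from the existing data, and the procedure follows from the inequality.

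1. Rank peptides by strength and frequency of recognition, discounting borderline positives.
2. Start with the three strong ones at C/3 each. Ideally they represent different proteins.
3. Run this mixture beside the individual peptides with identical sera, conjugate and substrate, including weak and single-peptide reactors.
4. Determine each mixture's K from negative sera. Estimate typical r, separately for weak reactors, and flag sera below K/r.
5. Admit a moderate peptide only if it gains more positives than it loses at matched specificity.
6. Confirm on independent sera against separate wells and the best single peptide. Keep separate wells if the loss is unacceptable.

Laboratories differ in what they find, especially with small mixtures, so measure retention even for the trio.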